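What is in the pile that a filter rejects? In bacterial community sequencing, a minimum read count can be tuned until a control mixture gives the expected diversity. All the control's species are abundant, however, and in natural samples that setting removes real, rare organisms along with the artifacts.

In DNA extraction from phenolic-rich roots, a purity requirement can reject samples that would amplify well, because the contaminants that spoil absorbance ratios need not stop PCR at working dilution. Each filter relies on a quality that some true cases lack, so its rejects cannot be assumed to be negatives.

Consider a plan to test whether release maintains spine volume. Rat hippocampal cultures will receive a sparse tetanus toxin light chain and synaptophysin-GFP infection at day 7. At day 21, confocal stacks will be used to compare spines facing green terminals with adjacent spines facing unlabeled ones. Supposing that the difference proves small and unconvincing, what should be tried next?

The filter here is GFP detection, and its reject pile is the control group. Like a rare bacterium, a trace of toxin is present below the cutoff, and like the unpromising extract, it still works. Many unlabeled terminals may therefore have lost VAMP2, making an important effect appear trivial.

The first two filters can be eased or dropped. Here, moving the threshold either way cannot distinguish active terminals from invisibly silenced ones, so the next experiment needs different controls. Infect sister cultures on one day with toxin or matched reporter-only virus, keeping labeling similarly sparse. In both, measure only spines clearly contacted by green terminals, on cells without GFP of their own. Check overall activity, and compare coverslip means within each preparation.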